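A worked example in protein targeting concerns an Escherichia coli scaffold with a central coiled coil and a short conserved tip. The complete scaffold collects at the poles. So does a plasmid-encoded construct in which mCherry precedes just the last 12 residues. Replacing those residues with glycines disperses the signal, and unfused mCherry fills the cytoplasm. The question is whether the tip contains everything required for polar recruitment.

The answer requires changing the tag's ability to dimerize. Weak association between mCherry molecules may substitute for the coiled coil, and controls lacking a working tip cannot detect that contribution. How often this happens is unknown, but it can make nearly the whole difference between foci and diffuse signal.

Replace mCherry with three forms of superfolder GFP, preserving the linker and orientation. Use V206K as the monomer and V206A and N149Y as independent dimerizers. Express each tag alone, and verify that the complete scaffold localizes with V206K. After confirming intact fusions at similar concentrations, calculate the proportion of fluorescent cells with foci among roughly 100 cells in each of three cultures.

Localization with V206K means that the tip needs no added dimerizer. Localization with only V206A and N149Y, when free tags are diffuse, makes it sufficient when dimerized. Rescue of the monomeric fusion by a leucine zipper supports that reading without establishing the native scaffold's oligomeric state. Localization with mCherry alone remains an unexplained effect of the tag.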